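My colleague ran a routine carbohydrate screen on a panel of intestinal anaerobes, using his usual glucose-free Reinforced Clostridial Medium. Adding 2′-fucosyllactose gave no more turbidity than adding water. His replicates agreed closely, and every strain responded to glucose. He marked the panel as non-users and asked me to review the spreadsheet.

Those entries should read "undetermined". Neither tight replicates nor glucose controls exclude masking by the broth: clostridia that appear inactive in this one can consume 2′-fucosyllactose in yeast-Casitone medium. How widely that happens is unknown. He should run both media, each with no-sugar and uninoculated controls, and see by thin-layer chromatography whether the sugar disappears.

For strains still negative, two genome checks come before a third broth. Is a GH95 fucosidase predicted to be secreted? Is a fucosyllactose transporter also encoded? Without either, carrying GH95 gives little reason to suspect the medium.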